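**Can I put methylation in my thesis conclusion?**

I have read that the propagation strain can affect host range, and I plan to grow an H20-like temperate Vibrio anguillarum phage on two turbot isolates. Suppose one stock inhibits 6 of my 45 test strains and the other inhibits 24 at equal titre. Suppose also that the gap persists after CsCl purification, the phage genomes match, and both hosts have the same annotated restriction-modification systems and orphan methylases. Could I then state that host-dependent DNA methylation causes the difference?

**Best answer**

No, although you could name it as a candidate. You could say firmly that the spot range depended on the propagation host. These phages can show severalfold shifts despite all the matches you list, which is why one stock can seriously undersell a phage's range.

The likeliest reading would be that the host gives the particles some property not written in their sequence. Methylation that shields DNA from restriction would fit. But another phage or a tail-like particle might travel through the gradient with one stock and inhibit the additional strains, and your results would not choose between those accounts.

Here is how I would assemble the evidence.

1. Start both stocks from the same plaque-purified phage, and keep their results separate and labelled by host.
2. Prepare three lawns per test strain, each from 0.3 mL of culture and 4 mL of 0.4% marine broth top agar. Apply 10 μL of each stock at a common titre of 10^8 to 10^9 PFU/mL, and read the zones as clear, turbid or absent.
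3. Spot dilution series as well. Your 24 strains would count as inhibited, and you should reserve "infected" for those giving individual plaques.
4. Include lysates of both uninfected turbot isolates. Where those also make a zone, the zone alone is no evidence of phage activity.
5. Search the sequencing reads for contaminating phages as well as mutations.
6. Remove soluble inhibitors on a 1.3–1.6 g/mL CsCl gradient at 100,000 × g and 4 °C for 24 hours, then retest at 10^9 PFU/mL.
7. Grow each stock on the opposite isolate to find out whether the profiles trade places.

With the results you suppose, write: "The range of inhibition differed fourfold with propagation host, probably through a non-genetic property of the particles, for which DNA methylation is one candidate." Then discuss a co-purifying particle as the alternative, and report both ranges.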